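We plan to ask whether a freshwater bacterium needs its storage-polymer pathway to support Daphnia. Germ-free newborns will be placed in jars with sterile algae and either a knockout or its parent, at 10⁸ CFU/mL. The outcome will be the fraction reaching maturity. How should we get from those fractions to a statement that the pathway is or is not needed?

Every jar starts with a very dense bacterial suspension. Write the fraction maturing as p(strain, dose). The gene's effect is then

D(dose) = p(parent, dose) − p(knockout, dose).

The plan estimates D(10⁸), whereas dispensability also requires D to be small when few cells are added. One does not imply the other. For E. coli fatty acid degradation mutants in Aedes aegypti, D is near zero at 10⁸ CFU/mL and positive around 10³, even with normal colonisation. Daphnia could share that dependence, and more jars at 10⁸ would only sharpen the first estimate.

So measure D at both doses, with equal algae, uninoculated controls and inocula checked by plating. D is informative only if the parent works, so try 10³ and, if necessary, rise to the lowest dose giving dependable maturation.

Since p can also fall when bacteria fail to establish, count viable cells in water and animals. Follow up reduced counts first, and confirm deficits by complementation.

Choose the smallest important loss, L, beforehand. Declare the pathway unnecessary, for this diet and these doses, only if both upper confidence limits for D lie below L.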